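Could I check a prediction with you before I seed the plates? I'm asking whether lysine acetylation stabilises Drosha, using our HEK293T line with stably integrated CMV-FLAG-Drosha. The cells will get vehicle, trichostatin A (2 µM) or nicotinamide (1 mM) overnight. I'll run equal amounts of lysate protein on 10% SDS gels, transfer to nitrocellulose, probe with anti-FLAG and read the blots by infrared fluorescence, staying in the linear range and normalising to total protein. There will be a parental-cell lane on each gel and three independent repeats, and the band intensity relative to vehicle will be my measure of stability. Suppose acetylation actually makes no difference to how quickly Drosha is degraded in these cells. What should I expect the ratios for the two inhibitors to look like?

Suppose the experiment concludes that acetylation stabilises Drosha, with a blank parental lane, even loading and agreeing repeats. Those checks establish that the band is FLAG-Drosha and is measured accurately. However, its abundance reflects synthesis divided by the degradation rate constant, and none of them sees synthesis. A ratio of 1 is expected only if the inhibitors leave production unchanged.

That assumption is poor for trichostatin A. Integrated CMV promoters are commonly partly repressed through histone deacetylation, and inhibiting class I and II deacetylases is a standard way to boost their output. Overnight exposure to 2 µM is ample. Merely doubling synthesis could mimic a doubled half-life, and induction of that size or more is likely, depending on the integration site and existing silencing. Total protein normalisation will not remove it, because the transgene responds far more than bulk protein does.

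Nicotinamide could in principle do the same, but it inhibits sirtuins, which usually contribute much less to CMV repression, and 1 mM is a modest dose. Any transcriptional effect should be small.

With no change in degradation, the expected ratio is therefore clearly above 1 for trichostatin A, roughly two- to severalfold, and near 1 for nicotinamide. That pattern would misleadingly suggest stabilisation controlled by class I or II deacetylases. To measure stability, add a pulse-chase or a cycloheximide chase after each treatment, normalise each condition to its own time zero, and compare decay rates, which should match under the stated assumption. Transgene-specific RT-qPCR alongside would reveal the induction directly.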